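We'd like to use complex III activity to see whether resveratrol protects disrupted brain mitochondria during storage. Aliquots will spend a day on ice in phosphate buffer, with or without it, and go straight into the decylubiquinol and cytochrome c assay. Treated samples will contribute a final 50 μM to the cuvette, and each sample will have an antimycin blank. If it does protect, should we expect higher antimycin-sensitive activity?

Not necessarily. Your preservative travels into the measurement, where it is chemically able to join the reaction you are timing. A participant like that can consume or shuttle between the enzyme's substrates, and may do so faster in a blocked sample. Even a sample's own blank can then remove more signal than it should.

At your final concentration, resveratrol can increase antimycin-insensitive cytochrome c reduction without changing the total, probably by carrying out some electron transfer itself. The treated aliquots would score too low. Real protection could vanish, or the additive could seem to damage complex III. You'll have to measure how large this is in your hands.

Include untreated stored aliquots that receive 50 μM resveratrol only at the moment of assay, so that you have a comparison with equal amounts in the cuvette. For every group, display the total and insensitive rates alongside the subtracted value, in the same units. If last-minute addition raises the insensitive rate and leaves the total steady, that loss of calculated activity points to interference. Confirm with oxygen consumption before describing it as harm to the enzyme.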